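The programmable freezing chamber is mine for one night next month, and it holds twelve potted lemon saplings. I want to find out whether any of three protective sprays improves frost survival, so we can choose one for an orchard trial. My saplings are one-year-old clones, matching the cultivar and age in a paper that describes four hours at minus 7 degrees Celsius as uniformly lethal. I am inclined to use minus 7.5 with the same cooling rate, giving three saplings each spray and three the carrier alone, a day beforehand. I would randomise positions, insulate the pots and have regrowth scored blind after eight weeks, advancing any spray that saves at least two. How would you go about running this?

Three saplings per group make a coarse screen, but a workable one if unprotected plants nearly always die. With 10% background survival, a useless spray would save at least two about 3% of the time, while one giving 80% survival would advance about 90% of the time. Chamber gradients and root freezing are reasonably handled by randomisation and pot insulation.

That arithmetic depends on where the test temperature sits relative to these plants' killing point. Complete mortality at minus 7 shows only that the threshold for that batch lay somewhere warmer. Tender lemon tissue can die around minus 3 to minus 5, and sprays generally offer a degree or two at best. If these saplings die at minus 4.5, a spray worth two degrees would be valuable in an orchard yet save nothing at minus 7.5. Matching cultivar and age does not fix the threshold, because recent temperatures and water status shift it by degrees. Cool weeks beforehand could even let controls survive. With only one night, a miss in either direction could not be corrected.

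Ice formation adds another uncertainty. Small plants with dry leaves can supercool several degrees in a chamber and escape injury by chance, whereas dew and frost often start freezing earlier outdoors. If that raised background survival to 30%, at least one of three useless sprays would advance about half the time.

So how firmly does the paper exclude that much survival? We have not established how many plants it tested. If three all died, the 95% upper limit on survival is still 63%, and if only one did, it is 95%. An extra half degree verifies nothing. Should half of our unprotected plants live, at least one useless spray would advance seven times in eight.

Our own controls must therefore supply the baseline, and three are too few. Even six per group detects only large effects. Four survivors against none gives a one-sided probability of about 0.03, while six against three gives 0.09.

I would test the most promising spray on six saplings against six given carrier, at the published minus 7 to avoid adding severity. Seed ice uniformly so that supercooling does not decide the outcome, and score stem injury blind alongside survival. Advance the spray only if it clearly beats those controls. I am confident this is more interpretable, although one night may still prove inconclusive.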